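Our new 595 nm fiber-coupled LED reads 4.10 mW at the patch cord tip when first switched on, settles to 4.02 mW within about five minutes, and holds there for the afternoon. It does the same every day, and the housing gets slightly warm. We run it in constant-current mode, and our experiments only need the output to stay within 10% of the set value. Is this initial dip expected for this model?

Yes, a dip like that is normal for LEDs in constant-current mode, whatever the model. Efficiency falls as the chip warms, particularly in amber LEDs, and the output levels off once the temperature settles. The slightly warm housing is the heat sink doing its job.

Your drop is about 2%, repeatable and well inside your 10% tolerance, so there is nothing to fix. Use 4.02 mW as your working value for continuous output and carry on with your experiments.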